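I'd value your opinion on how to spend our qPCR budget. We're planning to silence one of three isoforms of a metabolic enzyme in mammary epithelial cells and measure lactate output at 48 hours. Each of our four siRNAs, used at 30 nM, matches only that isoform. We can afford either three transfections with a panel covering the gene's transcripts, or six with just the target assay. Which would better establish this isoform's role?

The choice turns on whether things you haven't targeted can be left unobserved. For products of a single gene, that is doubtful. Lowering one may alter the rest without the reagent ever binding them, conceivably because the cell adjusts the gene's output. And when a hidden change is reproducible, repetition simply reproduces it.

In your experiment, the other two isoforms could also affect lactate. A rise in them might mask the loss of your target, making it look dispensable, while a fall might exaggerate its importance. Six transfections would give you tighter error bars around either mistake.

Take the panel. Siblings often end up above or below control after an isoform-specific siRNA. They almost always move less than the target, and sometimes not at all, but the direction belongs to the individual siRNA, so checking one won't vouch for the other three.

Assay all three isoforms and a common region in every sample, including two independent non-targeting transfections per round. Believe a sibling shift when it recurs across the three rounds and is larger than the gap between controls. It needn't disqualify the siRNA, so long as the target drops both against control and against its siblings. Then see whether lactate follows the target, either sibling, or their ratios before assigning the role.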